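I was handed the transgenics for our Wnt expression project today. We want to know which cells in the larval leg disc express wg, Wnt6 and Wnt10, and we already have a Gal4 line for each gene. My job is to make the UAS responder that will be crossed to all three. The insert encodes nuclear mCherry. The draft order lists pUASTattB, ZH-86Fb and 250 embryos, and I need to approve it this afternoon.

Could anything here hurt the injected larvae? Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill in this vector without Gal4, probably from hsp70 leak. For those I would order an insulated backbone rather than rely on more injections, and check survival, since labs' experiences with Wg differ. But my plasmid makes only mCherry. The Wnt genes merely determine where the drivers are active, and a trace of fluorescent protein is harmless. I will approve the order as drafted, record survivors as usual, and confirm fluorescence once the line is crossed.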